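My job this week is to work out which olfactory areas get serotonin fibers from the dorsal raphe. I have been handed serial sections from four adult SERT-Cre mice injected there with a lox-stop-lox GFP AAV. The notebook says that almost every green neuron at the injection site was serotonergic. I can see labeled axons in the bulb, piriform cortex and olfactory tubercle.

That notebook entry doesn't identify these particular axons. The vector can express without Cre, and up to about a tenth of ascending green fibers might come from other neurons, possibly clustered in one area.

I'll co-stain all three areas for GFP, serotonin transporter and serotonin, then take high-resolution confocal stacks. A fiber counts only if one of the two markers stays with it through successive planes. For each area and mouse, I'll divide colabeled length by total GFP length. I'll draw only confirmed fields and log the remaining fibers as unconfirmed.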